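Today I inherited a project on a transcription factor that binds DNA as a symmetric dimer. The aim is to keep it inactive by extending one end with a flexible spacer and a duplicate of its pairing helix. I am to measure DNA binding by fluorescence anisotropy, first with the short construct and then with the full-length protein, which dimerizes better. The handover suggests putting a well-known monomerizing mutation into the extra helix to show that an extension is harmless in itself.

I doubt that mutation guarantees a harmless extension. Its reputation comes from dimers in which both faces are altered. My extra helix would be leashed beside a normal face, concentrated enough that weak affinity might shut off DNA binding entirely. I could then mistake real capping for a broken protein.

It is tempting to expect the full-length partner to push the helix away. Yet the helix copies that partner, so better dimerization could come with better capping.

I need a scrambled helix with the same residues and spacer, arranged so that the contact pattern is lost. After checking that the native helix can reach and orient correctly, I will titrate unfused, native-helix and scrambled proteins over identical concentrations, with the same probe and buffer. I will do this separately for both lengths.

Reduced binding with the native helix, together with overlapping scrambled and unfused curves, will indicate specificity. If the scramble interferes, I will try another and the spacer alone. The precedent is a single protease, so my own curves must establish that the control is inert.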